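A tRNA intron circle can shift on a urea gel without any change in its splice junction. In a Broccoli-tagged fly leucine tRNA reporter, extending the anticodon-intron helix by two A-U pairs reproducibly slows the circle, yet mutant and wild type give the same junction sequence. Both also run as doublets, with no alternative junction detected. Reading a slower band as a moved cut, or a doublet as two splice sites, therefore risks reporting mis-splicing that never happened.

The cause of the shift is unknown. The doublet could be differently folded or differently modified forms of one circle, but neither is established. One band could instead be something that junction sequencing misses, such as linear intron.

When you compare wild-type and mutant circles, settle the splice sites by sequence.

1. Predict each circle's sequence and length, assuming unchanged cuts. An insertion within the intron lengthens the circle even if the junction stays the same.

2. Reverse transcribe RNA from the wild type and each shifted construct, then amplify across the junction with divergent primers. A ladder of products spaced by the circle's length supports circularity.

3. Sequence the junctions and align each to its own precursor. Gained exon bases or lost intron bases indicate altered boundaries.

4. For a doublet, test each band before saying that both share a junction, because a bulk read may represent only one. The first thing to try is excising the bands and sequencing them separately. Matching reads don't prove that both are intact circles, since a nicked circle or carry-over from the neighbouring band gives the same junction.

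The evidence for a shift with an unchanged junction is narrow: it rests on this leucine mutant, on 10% TBE-urea gels. The doublet isn't universal, since the corresponding tyrosine reporter gives a single band. Whether either effect occurs with untagged circles, with other circular RNAs or under harsher denaturation isn't established. Other mutations may really move a cut, so check the junction of any circle that shifts.

Until you have sequences, report only that migration differs and that the cause is undetermined. If the junctions differ, map the new boundaries. If they match and the predicted lengths are equal, report a shift of unknown cause with no detected change in splice sites, and mention folding or modification only as possibilities.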